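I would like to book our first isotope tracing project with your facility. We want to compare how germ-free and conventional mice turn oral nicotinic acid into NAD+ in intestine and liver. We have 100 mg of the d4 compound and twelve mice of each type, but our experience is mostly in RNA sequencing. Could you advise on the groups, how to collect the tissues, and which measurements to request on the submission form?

For each set of twelve, I'd use four vehicle controls, four mice collected 30 minutes after dosing and four at two hours, splitting the controls between those times. This will reveal large differences. For subtler ones, use four controls and eight dosed mice at two hours. Match strain, age, sex and sterilized diet, since autoclaving alters vitamin content.

After a four-hour morning fast, gavage 50 mg/kg at 10 mL/kg, neutralized and sterile filtered. That is 1.25 mg per 25 g mouse, so you have plenty. This dose is pharmacological, so choose about 5 mg/kg if your question is dietary. Confirm germ-free status at the end, and record cecal weights, because the enlarged cecum inflates body weight.

Collection speed matters even more than for RNA. Under terminal anesthesia, freeze-clamp the same liver lobe first, then take EDTA blood for plasma and defined segments of jejunum, ileum and colon. Save the small intestinal and cecal contents, flush the segments with cold saline, blot and freeze in liquid nitrogen immediately. Store 20 to 30 mg pieces, weighed frozen, at -80 °C and send them on dry ice. Don't use RNAlater. Alternate groups during collection, and rehearse on two spare dosed mice, which also provides pilot material.

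On the form, request targeted LC-MS with isotopologue analysis for NAD+, NADH, NADP+, nicotinic acid, NaMN, NaAD, nicotinic acid riboside, nicotinamide, NMN, NR, methylnicotinamide and nicotinuric acid. Specify unlabeled, M+3 and M+4 forms, because redox cycling removes one deuterium and M+4 alone underestimates incorporation. Ask for natural abundance correction and amounts per milligram as well as percent labeled, since the unlabeled pool can change too. Make labeled NAD+ per milligram your primary outcome, with labeled NaAD as evidence of direct nicotinic acid use.

Please also name your tracer prominently so that we avoid overlapping internal standards such as d4-nicotinamide, and include an aliquot of the dosing solution.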